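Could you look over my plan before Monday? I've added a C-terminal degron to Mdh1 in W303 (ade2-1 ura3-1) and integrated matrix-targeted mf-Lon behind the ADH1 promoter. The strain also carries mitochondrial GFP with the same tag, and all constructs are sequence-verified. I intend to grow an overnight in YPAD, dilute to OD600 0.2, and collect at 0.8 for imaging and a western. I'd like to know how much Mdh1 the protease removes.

Let the cells run out of adenine before you collect them. In ade2 yeast, mf-Lon gives detectable loss only as adenine becomes limiting and growth slows. Your log-phase YPAD samples could make a working strain look useless, despite the ADH1 promoter.

Make medium with 0.67% yeast nitrogen base without amino acids, 2% glucose and just 19 mg/L adenine. Add leucine to 380 mg/L, uracil and each remaining standard amino acid to 76 mg/L, and para-aminobenzoic acid to 7.6 mg/L. Put a fresh colony into 5 mL in a 50 mL tube, and shake at 180 rpm and 30°C for 16–18 hours. Skip the dilution and let the culture redden.

Image before harvesting. Most cells should have lost most of their GFP. Then blot Mdh1 beside protease-free and degron-free cultures collected at the same hour. Matching matters for the images too, because untagged mitochondrial GFP brightens during induction. A parallel culture kept in high adenine gives you an uninduced reference. The evidence for this behavior is mostly reporter imaging, so rely on your blot for the extent of Mdh1 loss.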